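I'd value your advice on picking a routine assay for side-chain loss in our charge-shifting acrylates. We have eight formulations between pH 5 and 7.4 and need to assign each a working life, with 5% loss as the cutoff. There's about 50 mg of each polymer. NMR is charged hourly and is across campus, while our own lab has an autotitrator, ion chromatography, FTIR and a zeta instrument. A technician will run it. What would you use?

I'd use ion chromatography to measure the released amino alcohol, assuming you have a cation column and conductivity detection. It measures a small product against a near-zero background, uses little polymer and is easy to run routinely.

1. Dissolve about 5 mg of polymer at 1 mg/mL in each formulation, in triplicate, at its working temperature. For a dimethylaminoethyl acrylate homopolymer, 5% loss gives about 0.35 mM dimethylaminoethanol, comfortably measurable after tenfold dilution.

2. Sample immediately, then at 0.5, 1, 2, 4, 8 and 24 hours, continuing daily for at least a week and then weekly for any still below the cutoff. At room temperature you could cross 5% within hours at pH 7.4 and within days even at pH 5. Hydrolysis slows much less than tenfold per pH unit, so measure each formulation rather than scaling from one. Check the pH as you go, since the polymer can overwhelm a weak buffer.

3. Dilute each 200 µL aliquot tenfold into cold, dilute acid to reach about pH 3. Keep it chilled and run it that day, to minimise hydrolysis in the queue.

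4. Remove the polymer with a prerinsed 3 kDa centrifugal filter, since polycations foul the column.

5. Start with the column's standard methanesulfonic acid method and standards of 5 to 100 µM in matching buffer. Check spike recovery through the filter and separation from sodium, potassium and any amine buffer first, as overlap is the likeliest snag.

6. Establish 100% release by hydrolysing an aliquot in 0.1 M NaOH overnight, sealed, then acidifying and diluting into range. Confirm that longer treatment releases no more.

7. Interpolate the time to 5%, counting any loss present at time zero, and assign the working life from the lower confidence limit. Loss is fastest during roughly the first day, so fit the early and later points separately. A single average rate can overstate the working life.

I'd book one NMR session to cross-check a few samples near the cutoff. NMR is also the fallback if buffer ions swamp your peak, and batching quenched samples keeps the cost down. The autotitrator in pH-stat mode is useful for unbuffered solutions near neutrality, but needs correcting for changing ionisation. FTIR will struggle to resolve 5%, and zeta potential doesn't track side-chain loss quantitatively.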